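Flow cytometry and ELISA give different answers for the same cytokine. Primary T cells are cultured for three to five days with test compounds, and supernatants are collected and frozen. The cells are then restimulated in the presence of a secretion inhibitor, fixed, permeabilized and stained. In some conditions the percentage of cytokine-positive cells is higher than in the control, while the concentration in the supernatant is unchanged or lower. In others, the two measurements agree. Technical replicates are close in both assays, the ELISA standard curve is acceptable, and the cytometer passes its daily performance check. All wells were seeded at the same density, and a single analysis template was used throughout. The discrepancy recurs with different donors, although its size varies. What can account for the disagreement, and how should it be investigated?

Both assays are probably right, because they measure different things. The ELISA reports what accumulated over several days, minus what was consumed, whereas the stain reports the fraction of surviving cells able to make cytokine when restimulated.

The likeliest explanation is cell number. Equal seeding doesn't give equal numbers on day five, so a compound that slows proliferation or kills cells can leave a higher percentage of producers but fewer in total. Count live cells in each well at harvest with counting beads, include a fixable viability dye, and compare the absolute number of positive cells with the ELISA. If the disagreement disappears, you have your answer, and a proliferation dye will help separate arrest from death.

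Next is the difference between capacity and actual secretion. A compound may suppress production during culture, then be washed out or bypassed by restimulation, particularly with PMA and ionomycin. Positive cells may also each make less, so check their median fluorescence in your existing files. Consumption is the third candidate, especially for IL-2 or IL-4. Sampling at 24, 48 and 72 hours will reveal an early peak that the final supernatant misses, and receptor blockade can confirm uptake, although it may alter growth.

The single template could also inflate the percentage if a fluorescent compound pushes negative cells over the gate. Such signal may not survive permeabilization and washing, so look for a shifted negative peak, then check cells treated at each dose and processed identically but without the cytokine antibody. If they shift, gate each dose on its own control.

The most informative single experiment is to wash and count cells from control, discordant and concordant conditions, then replate equal live numbers. Restimulate parallel wells for four to six hours, one with secretion inhibitor for staining and one without for ELISA. Agreement here places the discrepancy in the preceding culture. Continued disagreement, with the gates checked, points to lower output per cell or impaired secretion, and strong staining without the secretion inhibitor supports the latter. Also spike a known amount of cytokine into medium containing each compound to exclude ELISA interference.

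Compare each donor with their own vehicle control, since differences in growth and memory cell content will change the size of the effect. Report frequency, positive cell number and secreted concentration together.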